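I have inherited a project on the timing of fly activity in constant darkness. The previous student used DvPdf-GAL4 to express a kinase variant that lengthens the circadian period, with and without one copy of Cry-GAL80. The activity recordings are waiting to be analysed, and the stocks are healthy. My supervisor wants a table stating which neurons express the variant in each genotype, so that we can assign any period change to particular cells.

My table has to reflect actual repression, which can be narrower than either Cry promoter activity or CRY protein suggests. GAL80 binds GAL4, and a strongly driven cell may have GAL4 to spare.

For the GAL80 flies, my provisional entries are these:

- The fifth s-LNv and CRY-positive LNd are off.
- The PDF-positive s-LNvs are on, even though they have CRY.
- The roughly three CRY-negative LNds are probably on, with weaker evidence.

To verify them, I will put UAS-GFP into this genotype, keep GAL80 at one copy, and mount siblings without it alongside. PDF and PER antibodies will tell me which cell is which. Counts alone could hide the loss of one neuron, so I will also look for missing evening-cell fibres beside a retained PDF-positive dorsal projection.

If that holds, losing the long period would implicate the two CRY-positive evening cells. Keeping it would not single out CRY-negative LNds, because PDF neurons still make the variant. To separate those, I would add Pdf-GAL80, image again and record new flies.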